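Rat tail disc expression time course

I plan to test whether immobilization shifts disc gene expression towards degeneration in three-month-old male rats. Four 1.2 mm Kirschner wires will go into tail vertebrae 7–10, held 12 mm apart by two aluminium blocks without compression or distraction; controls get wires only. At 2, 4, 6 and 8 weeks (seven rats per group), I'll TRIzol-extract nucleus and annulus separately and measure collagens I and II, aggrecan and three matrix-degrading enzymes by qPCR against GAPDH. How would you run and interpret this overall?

The blocks restrict motion, while wires-only controls share the surgery and ageing, so differences at matched times reflect immobilization. Sample the same bridged disc level, separate and freeze the tissues promptly, and treat each rat as one replicate. Analyse ΔCt by treatment and time for each tissue, correcting for multiple genes.

GAPDH could shift in this glycolytic tissue, so check its Ct at equal RNA input. Such a shift would move all six targets together and could not create opposing changes.

Falling aggrecan and collagen II with rising enzymes, especially with more collagen I in the nucleus, would indicate a degenerative expression pattern. The time course shows its onset and persistence.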